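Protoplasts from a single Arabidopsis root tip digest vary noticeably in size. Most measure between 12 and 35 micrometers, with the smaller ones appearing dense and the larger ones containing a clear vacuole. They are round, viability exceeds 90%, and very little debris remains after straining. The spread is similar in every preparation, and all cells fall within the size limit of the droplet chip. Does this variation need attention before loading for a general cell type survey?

No, that spread is normal for a root tip, and you can load the sample as it is. The small, dense protoplasts are mostly meristematic, while the larger, vacuolated ones come from elongating or differentiated tissue. A general survey needs both, and selecting by size would bias it.

The usual loading routine is enough:

- Count with a hemocytometer, since automated counters can miss the smallest cells, and aim for about 700 to 1,200 cells per microliter.
- Keep the cells in your usual mannitol buffer, with little or no calcium or magnesium, and load within about 30 minutes of the final wash.
- Mix gently with a wide-bore tip just before taking the aliquot, because different sizes settle at different rates.

Recovering 5,000 to 10,000 cells per replicate should cover the main cell types. When you analyze them, expect UMI counts to vary too, and check your filters cluster by cluster so that one strict cutoff does not remove a healthy population with less RNA.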